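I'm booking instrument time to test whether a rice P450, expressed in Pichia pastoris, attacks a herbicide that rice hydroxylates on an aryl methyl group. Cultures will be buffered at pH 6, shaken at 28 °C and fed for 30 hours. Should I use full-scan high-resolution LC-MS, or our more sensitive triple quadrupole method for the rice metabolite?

The targeted method assumes that a product stays as it was made throughout a long incubation. Living cells often take products further, and an irreversible step can empty the pools before it. Your primary alcohol could end up as a carboxylic acid, leaving the triple quadrupole to report an active enzyme as dead.

This happens with pinoxaden in baker's yeast expressing CYP81s, despite the host's aldehyde reductases. For your host and substrate it is only a suspicion, but enough to choose the full scan. After allowing for any ester hydrolysis, search the medium for shifts of +15.995, +13.979 and +29.974 Da, keeping both alcohol and acid as candidates. Require a signal above empty vector, and confirm it by fragmentation. Samples at 1, 3 and 6 hours may catch a transient alcohol. If everything is blank, test microsomes before calling the enzyme inactive, as intact cells can miss real activity.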